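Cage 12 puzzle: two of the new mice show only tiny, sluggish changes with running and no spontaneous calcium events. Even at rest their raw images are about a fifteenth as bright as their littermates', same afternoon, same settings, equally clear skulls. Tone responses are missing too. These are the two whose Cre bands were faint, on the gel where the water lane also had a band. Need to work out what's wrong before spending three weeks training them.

Those two are almost certainly Cre-negative and not expressing GCaMP. The band in the water lane means their faint bands could be contamination. The dim images fit autofluorescence, and the sluggish running signals fit blood volume changes. Hold off on training them.

- Take fresh ear punches and repeat the Cre PCR with new water, primer aliquots and master mix, using filter tips away from the gel bench. Include a known positive, a wild type, a water blank and an internal control amplicon. If the blank still shows a band, send tissue to a genotyping service.
- Test for the GCaMP reporter at the same time, plus tTA if your line needs it, since a missing allele would look identical.
- For a same-day check, image a GCaMP-negative mouse with a cleared skull at the same settings, if you have one. Similar brightness would confirm little or no expression.

If all the alleles are present, check for doxycycline exposure in a tTA line, then look for GCaMP in sections from one mouse. Either way, I'd start replacements now and retype everyone else from that gel.

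Before giving these two up, record some running and tone sessions, as they make useful controls for hemodynamic and motion artifacts. For future cohorts, a quick fluorescence check before training will catch this.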